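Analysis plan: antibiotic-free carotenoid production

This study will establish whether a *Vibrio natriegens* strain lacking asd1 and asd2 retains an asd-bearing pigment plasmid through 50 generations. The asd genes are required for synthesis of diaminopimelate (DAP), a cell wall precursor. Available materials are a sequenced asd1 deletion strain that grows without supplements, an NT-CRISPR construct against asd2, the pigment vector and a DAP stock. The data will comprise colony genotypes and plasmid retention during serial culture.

The complementing plasmid will be established before asd2 is deleted. The customary route through a DAP-fed, plasmid-free mutant is expected to yield nothing, because external DAP does not appear to sustain this species once synthesis stops. Inadequate import is a possible explanation. Support comes only from failed constructions in a single background, and prior complementation remains to be validated, so the design includes a control.

1. The parent's genotype will be reviewed to confirm that asd2 provides its only remaining Asd activity. Its healthy growth will not be treated as evidence about rescue.
2. Constitutively expressed asd1, which suffices for growth, will be cloned into the pigment vector. The construct will exclude the asd2 guide target and homology arms, and its origin and temporary marker will be compatible with the editing plasmid.
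3. The parent will receive either this construct or the vector without asd1. Both strains will then be edited under selection for both plasmids on salt-supplemented medium, with DAP added for the control.
4. A colony will count as a mutant only when PCR from outside the arms and sequencing show that no chromosomal asd remains. DAP dependence will not be scored, because complementation masks it.
5. Deletions confined to the complemented strain will be read as pointing to failed chemical rescue. Absence of deletions in both strains will prompt checks of editing and asd1 expression. Verified deletions in the control would suggest that rescue is possible in this background.
6. Confirmed clones will be cured of the editing plasmid and grown for 50 generations without antibiotics. Retention will be reported as plasmid-positive colonies divided by all colonies tested from nonselective plates.

Any later proposal for a plasmid-free host will first require a direct test. A tightly regulated asd copy will be switched off in the mutant, and growth compared across DAP concentrations with lysine, threonine and methionine supplied.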